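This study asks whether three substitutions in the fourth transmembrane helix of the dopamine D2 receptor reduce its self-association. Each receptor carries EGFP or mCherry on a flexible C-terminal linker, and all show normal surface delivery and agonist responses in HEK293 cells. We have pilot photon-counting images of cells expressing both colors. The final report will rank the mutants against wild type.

A quick ranking against the wild-type donor lifetime could label an intact dimer as disrupted. A remote mutation may lengthen the unquenched lifetime enough to cancel the entire FRET signal, even in a functional receptor. Because the frequency of such shifts is unknown, all four baselines will be measured.

**Samples.** Every session will include each receptor as donor alone and with its matching acceptor, alongside a non-interacting membrane control. Donor-to-acceptor ratios will span 1:1 to 1:40, with expression measured and surface density kept low.

**Baseline review.** Donor-only membrane lifetimes will be examined first, under identical settings. Differences exceeding replicate scatter will trigger construct verification and an emission scan. If the spectrum has moved, we will revisit crosstalk, detection corrections and the Förster radius.

**Primary outcome.** For variant v, we will report E(v) = 1 − τDA(v)/τD(v), where τDA and τD are its amplitude-weighted lifetimes with and without acceptor. Pilot images lacking a matched baseline will remain unranked.

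**Interpretation.** Reduced efficiency can coexist with dimerization, so apparent losses will be checked by co-immunoprecipitation.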